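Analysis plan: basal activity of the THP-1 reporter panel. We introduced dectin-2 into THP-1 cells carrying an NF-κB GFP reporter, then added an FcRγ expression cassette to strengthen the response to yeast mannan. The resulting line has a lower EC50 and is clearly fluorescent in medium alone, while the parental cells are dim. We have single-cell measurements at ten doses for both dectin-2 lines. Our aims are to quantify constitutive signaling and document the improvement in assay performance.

Reporting the medium-only signal as constitutive would probably overstate ligand-independent activity. Those wells contain mammalian high-mannose glycans, and extra FcRγ can turn their weak recognition by dectin-2 into visible GFP. Self-recognition will therefore be our working hypothesis.

After checking receptor dependence with an FcRγ-only line, we will grow cells in 25 mM mannose, 25 mM galactose or ordinary medium for 48 hours, allowing existing GFP to decline. Cytometry will follow a 16-hour mock stimulation in the same media. A mannose-specific decrease will support glycan recognition, provided a dectin-1 response is spared. The remainder will stay unassigned, since incomplete competition, lingering GFP and spontaneous signaling could all contribute. Evidence for this mechanism is limited, so our conclusion will depend on these controls.

The lower EC50 will not count as proof of improvement, because a more sensitive line can distinguish doses less well. For each line, we will bin fluorescence and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H = −Σp log₂p. We will compare these capacities after subsampling and extrapolating against 1/N to zero, where N is cell count.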